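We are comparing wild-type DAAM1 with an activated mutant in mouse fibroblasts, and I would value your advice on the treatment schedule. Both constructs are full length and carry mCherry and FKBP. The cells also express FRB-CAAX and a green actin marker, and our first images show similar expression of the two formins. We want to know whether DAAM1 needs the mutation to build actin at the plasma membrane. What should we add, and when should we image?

Most people would add rapamycin, wait an hour, and extend the treatment if nothing changed. But full-length DAAM1 tends to stay behind, apparently attached to actin, and day-long exposure harms cells. Poor delivery could convince you that the wild type needs activating.

Check each construct against co-expressed free FKBP. If either lags behind that control in rapamycin, put both through the following schedule.

After baseline imaging, combine 500 nM latrunculin A with 1 µM rapamycin, so that formin shed from dissolving filaments is caught at the membrane. Watch every minute until actin foci and a formin rim are both visible, usually at 15–20 minutes. Rinse three times over about three minutes in warm medium with 1 µM rapamycin alone. Leave it on, and record straight away for tens of minutes.

Compare peripheral and central actin only after confirming that both constructs arrived, and give each a latrunculin-only control. The schedule has not been widely tested, so trust the visual cues over the clock. It will tell you whether the mutation is needed during actin regrowth.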